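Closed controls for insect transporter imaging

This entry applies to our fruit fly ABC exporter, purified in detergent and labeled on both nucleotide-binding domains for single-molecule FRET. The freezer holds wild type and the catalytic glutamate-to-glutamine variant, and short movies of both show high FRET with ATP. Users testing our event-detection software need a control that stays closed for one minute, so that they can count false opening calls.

Most people reach for the variant first. However, it can reverse closure without hydrolyzing ATP, sometimes as quickly as wild type reopens, so its supposedly false events may be real.

1. Set up variant, wild type, and wild type plus 1 mM orthovanadate, each with 5 mM Mg-ATP and saturating substrate. Either trap can fail, depending on the transporter.
2. Wait for the high-FRET fraction to level off in fresh fields, and keep ligands present, because trapping may take many turnovers.
3. Image dimly for several minutes, beyond the untrapped dwell, because short movies hide cycling.
4. Log and exclude molecules that never close, since they distort kinetics.
5. Measure closed occupancy and, above all, closed dwell time, because a mostly closed sample can still open often. Correct for irreversible dye loss with 1/τ_closed = 1/τ_observed − k_bleach.
6. Require a trap to clearly outlast untreated wild type, then calculate exp(−60/τ_closed), with τ_closed in seconds. Even a 90-second lifetime lets half the molecules open within a minute. If real openings remain common, test the software on simulated flat traces.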